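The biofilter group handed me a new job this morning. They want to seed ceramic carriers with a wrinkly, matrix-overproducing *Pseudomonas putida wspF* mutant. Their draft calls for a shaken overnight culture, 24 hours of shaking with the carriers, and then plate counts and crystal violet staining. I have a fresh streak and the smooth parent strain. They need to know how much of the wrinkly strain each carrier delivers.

My main concern is whether the culture will still be wholly wrinkly at harvest. In *P. fluorescens*, this schedule can leave roughly a fifth to two-fifths of colonies smooth, probably because suppressors escape the cost of matrix. Attachment does not guarantee their removal. That estimate has a narrow basis and may not transfer to this species or to ceramic, so I need to score colony types going in and coming out.

1. I will start at least three cultures from separate wrinkly colonies, with no extra liquid passages. A shorter preculture might help, but that is untested.
2. I will disperse aggregates so that my pipette does not favor free-swimming smooth cells. I can try sonicating for 10 seconds at 30% amplitude, adjusting after checking clumps and viability.
3. I will plate every inoculum, since I cannot recover that baseline later.
4. I will dilute 1:100 into tubes holding two carriers and shake for 24 hours at 28°C.
5. I will vortex one carrier in a known volume, check dispersal, and plate dilutions. I will tally smooth and wrinkly separately beside parent colonies of matching age.
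6. I will stain the other in 0.1% crystal violet for 15 minutes, wash three times, elute in 95% ethanol, and read at 590 nm against a stained sterile carrier.

For each type, CFU per carrier equals colonies × dilution factor × recovery volume / plated volume. The group will get total CFU, wrinkly CFU, and smooth / (smooth + wrinkly) at both stages for each replicate.

I will restreak any smooth colonies to see whether they breed true. If their origin matters, sequencing will help, because suppressors keep the original mutation while parental contaminants and true revertants lack it. If the carriers prove mixed, I must explain that neither staining nor wrinkly counts predict a pure culture's performance.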